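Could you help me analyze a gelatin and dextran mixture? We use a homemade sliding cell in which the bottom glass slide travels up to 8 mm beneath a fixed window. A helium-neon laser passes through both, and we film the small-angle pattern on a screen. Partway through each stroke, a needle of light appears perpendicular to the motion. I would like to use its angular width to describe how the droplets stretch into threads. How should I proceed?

Find out first whether the needle appears without the mixture. Glass and optics can imitate scattering from threads, and adding crossed polarizers would not rule that out.

Image the empty cell at several positions spanning the whole stroke, using your measurement settings. Sliding changes the illuminated glass, so a blank at the starting position alone could miss the source.

If the needle shows up, clean and repeat. Mask any sectors that remain streaked in the blanks, treating them as missing in every frame, before calculating angular profiles. Fit the needle only if it is absent from all blanks and returns reproducibly after cleaning and reloading.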